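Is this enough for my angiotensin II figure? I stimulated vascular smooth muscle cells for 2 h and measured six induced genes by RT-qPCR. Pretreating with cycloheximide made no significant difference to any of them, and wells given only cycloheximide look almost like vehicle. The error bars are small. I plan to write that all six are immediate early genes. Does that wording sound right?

RNA can keep accumulating under cycloheximide until an earlier inhibition is no longer visible. The likely reasons are stress kinase activation and missing feedback repressors. Small error bars and a near-baseline drug control don't protect you. In fact, immediate early genes often overshoot by 2 h, so mere equality deserves another look.

Write "cycloheximide-resistant at 2 h, class unresolved" until you have done the following.

1. Locate each gene's onset with angiotensin II alone at 0.5, 1, 2 and 4 h.
2. Collect vehicle (U), agonist (S), drug (C) and combined (B) wells at onset and afterward.
3. Where induction is significant, work out 1 − (B − U)/(S − U) from linear expression, never raw Ct. Repeat with B − C in the numerator and flag disagreements.

Inhibition consistently under 20% supports your wording. Early inhibition of 20–80% makes a gene probable second phase, and over 80% with no drug-only effect makes it clear second phase.

The supporting evidence covers one stimulus in cardiomyocytes, so graph your four conditions to see whether an early gap closes.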